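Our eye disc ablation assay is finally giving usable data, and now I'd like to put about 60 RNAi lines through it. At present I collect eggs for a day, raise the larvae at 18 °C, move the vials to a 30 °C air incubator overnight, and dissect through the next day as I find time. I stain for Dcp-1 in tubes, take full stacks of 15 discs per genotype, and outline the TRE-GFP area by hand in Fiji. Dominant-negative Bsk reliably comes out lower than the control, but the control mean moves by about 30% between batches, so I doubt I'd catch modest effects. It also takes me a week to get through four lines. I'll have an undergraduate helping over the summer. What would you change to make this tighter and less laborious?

Fix the timing first. Dissecting as you find time varies the length of ablation or recovery, which is probably your biggest source of drift.

- Collect eggs for 4 to 6 hours and keep about 40 larvae per vial. Shift at a fixed age, around day 7 or 8 at 18 °C.
- Use a 30 °C circulating water bath for a set time, say 12 hours, then fix after a set recovery at 18 °C, starting with 6 hours. TRE reporters lag caspase activation by hours and then fade, so compare 0, 6, 12 and 24 hours of recovery once to find your peak. Stagger vials to match your dissection pace.
- Drop Dcp-1 from the first pass. Fix for 20 minutes in 4% formaldehyde and image native GFP with DAPI.
- Take a few slices at 10x or 20x with fixed settings, starting with 8 to 10 discs from separate larvae.
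- Have a Fiji macro measure GFP area and intensity relative to disc area.
- Include a background-matched control RNAi and dominant-negative Bsk in every batch, and normalise to that batch's control.

Before screening, run just the controls three times to see what effect size you can detect. The undergraduate can learn on these, then handle collections, mounting and blinding. With overlapping crosses, 10 to 12 lines a week is plausible, provided you expand the driver stock now for virgins.

Retest hits with an independent RNAi, 15 discs and Dcp-1, since lower GFP could simply mean less killing.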